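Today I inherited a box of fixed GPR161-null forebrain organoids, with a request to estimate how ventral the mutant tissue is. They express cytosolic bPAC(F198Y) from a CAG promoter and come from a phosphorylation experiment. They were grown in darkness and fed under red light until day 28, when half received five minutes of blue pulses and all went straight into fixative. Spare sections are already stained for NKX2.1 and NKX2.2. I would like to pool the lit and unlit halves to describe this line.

Counts of NKX2.1- and NKX2.2-positive cells reflect patterning that builds up over days of signalling. That is why a strongly expressed cytosolic cyclase, illuminated for a week or two, can leave this mutant with far fewer ventral progenitors. Had these organoids been treated that way, pooling would mix dorsalised tissue with untreated tissue.

These were lit for five minutes and fixed immediately. That is long enough to change cAMP and phosphorylation, but much too short to respecify progenitors or clear their transcription factors. Both halves had the same developmental history, so I can pool them.

I will count marker-positive progenitors and total progenitors in evenly spaced sections, using the same thresholds throughout. Each organoid will give one fraction per marker. I will then report the mean and confidence interval, with organoids as replicates and batch accounted for. Any slight dark activity of the enzyme was shared by both halves, so I will label the result as the baseline of this dark-grown line and get on with the counting.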